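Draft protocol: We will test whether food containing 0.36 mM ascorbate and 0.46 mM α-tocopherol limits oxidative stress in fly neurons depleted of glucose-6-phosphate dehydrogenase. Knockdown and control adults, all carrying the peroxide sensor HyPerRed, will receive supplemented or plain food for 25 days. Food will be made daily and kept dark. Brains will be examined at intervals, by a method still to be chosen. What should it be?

Comments: Vitamin decay is the obvious concern, but fresh food kept dark deals with it.

More important is that the handiest readout is an introduced protein, maintained by chronically disturbed cells. A treatment can change a reporter's supply or function independently of its target. Prolonged, high-dose proteasome inhibition, for example, can lower an introduced protein that it was expected to preserve, because the messenger RNA falls for unknown reasons.

Here, knockdown could disable HyPerRed and make stressed brains look healthy. If the vitamins preserved the sensor, which is untested, a helpful diet could even seem to raise peroxide.

Limited evidence shows that weeks of impaired redox metabolism can extinguish such sensors while ageing controls fade less. Add these steps:

1. From day five, compare every genotype, diet and age with sensorless tissue.
2. Test responses with 600 µM peroxide and then 10 mM pyruvate, adjusting these larval doses as needed.
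3. Use imaging only at ages when all four groups are visible and responsive, and count dark brains as unmeasurable.
4. Judge the diet at day 25 by staining fixed brains for the damage marker 4-hydroxynonenal, relative to N-cadherin.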